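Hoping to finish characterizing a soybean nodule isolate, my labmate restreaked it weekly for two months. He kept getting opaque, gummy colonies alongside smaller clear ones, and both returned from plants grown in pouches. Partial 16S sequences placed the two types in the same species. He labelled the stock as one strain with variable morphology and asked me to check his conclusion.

The label is premature. Two strains can remain attached during streaking, grow as one colony, and enter the same nodule. More weeks of the same routine would settle little, and 16S can assign different strains to one species.

What he is missing is vigorous dispersal. He should suspend one colony in buffer with sodium deoxycholate and give it five full minutes at the vortexer's highest setting. The best concentration is unknown, as is the advantage over vortexing alone, so he should include several dilute concentrations and a tube without detergent. He must choose conditions that preserve both types, since losing one would falsely suggest success.

Next he should plate dilutions, incubate for at least seven days, and follow several colonies of each type through subculture. Each line needs replicate BOX-PCR fingerprints and its own plant test, with uninoculated controls.

If each keeps its own appearance and distinct fingerprint, he has co-isolated strains and must characterize each afresh. If the types match genetically and dispersed cells still yield both, his original reading has support.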